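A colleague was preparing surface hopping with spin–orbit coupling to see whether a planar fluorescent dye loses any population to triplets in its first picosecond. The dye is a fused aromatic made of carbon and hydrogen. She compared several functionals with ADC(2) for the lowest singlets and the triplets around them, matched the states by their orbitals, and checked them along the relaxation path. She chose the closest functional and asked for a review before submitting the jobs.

A benchmark confined to low states can mislead when iodine is bonded directly to a flat π system. In that case, excitations from iodine's in-plane lone pair lie well above S1 yet supply enormous spin–orbit couplings. They also have charge-transfer character, so a functional with little exact exchange can put them much too low while fitting the bright band. Both the benchmark and the dynamics must then reach those states and the C–I antibonding ones.

This dye contains only carbon and hydrogen. It has no lone pairs, no heavy atom and no C–I bond, so those states do not exist. There is no reason to hunt for them, or to accept a poorer S1 energy in exchange for placing them well.

Her comparison covers what matters for this question, namely the energies, ordering and character of the accessible singlets and neighboring triplets as the molecule relaxes. She should submit the jobs with the functional she chose. Small couplings and very little triplet population within a picosecond would be ordinary for such a molecule.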